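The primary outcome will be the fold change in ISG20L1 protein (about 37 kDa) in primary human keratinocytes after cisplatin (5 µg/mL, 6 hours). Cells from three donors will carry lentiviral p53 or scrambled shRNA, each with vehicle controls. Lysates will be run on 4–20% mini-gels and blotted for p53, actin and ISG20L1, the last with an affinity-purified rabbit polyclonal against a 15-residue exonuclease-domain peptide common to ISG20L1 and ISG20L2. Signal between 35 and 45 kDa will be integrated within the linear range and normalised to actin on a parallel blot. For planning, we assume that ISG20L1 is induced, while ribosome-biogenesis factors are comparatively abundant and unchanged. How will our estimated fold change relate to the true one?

An anti-peptide antibody binds any protein that displays its peptide. Ours is shared by ISG20L1 and ISG20L2, so we expect it to detect both, and affinity purification against that peptide will not separate the two activities. ISG20L2 is a ribosome-biogenesis exonuclease of about 39 kDa. It will run close to ISG20L1 on a 4–20% mini-gel and fall inside our 35–45 kDa window.

The integrated signal will therefore be induced ISG20L1 plus a larger, constant contribution from ISG20L2, and our estimate will understate the true fold change. For illustration, if ISG20L1 supplies one fifth of the vehicle signal and rises fourfold, the total goes from 1 + 4 to 4 + 4, an apparent rise of only 1.6-fold. Linear exposures, actin normalisation and additional donors will not remove this bias. The p53 shRNA should reduce any p53-dependent increase, but will leave a strong band, which could be mistaken for p53-independent ISG20L1 expression. Peptide competition would remove both signals and so falsely reassure us.

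We will read any increase with this antibody as a lower bound, and will not take a nearly flat result as absence of induction. For the primary outcome, we will use an antibody against a sequence unique to ISG20L1, validated by separate knockdown of each paralogue, or targeted mass spectrometry of unique peptides.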